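A hasty observer might diagnose neuron loss in a sparsely stained slab of thawed human brain. Yet unfixed tissue digests itself in a warm staining bath, probably before the metal salts get inside. Staining on ice reveals many more cells.

A low platelet count can mislead too. In citrated blood left on a rotating mixer, platelets gradually clump and escape counting, so a healthy donor can appear deficient. The mechanisms differ, but both shortages arise after sampling.

Worked case.

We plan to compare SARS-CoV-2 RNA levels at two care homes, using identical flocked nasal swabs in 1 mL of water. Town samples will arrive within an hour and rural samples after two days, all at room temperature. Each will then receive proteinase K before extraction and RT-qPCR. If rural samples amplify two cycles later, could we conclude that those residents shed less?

One group spends longer unprotected, and anything perishable becomes scarcer with time. The rural journey is our warm bath or mixer, with nasal RNases probably removing the RNA to be counted. The apparent fourfold difference could thus reflect transport, to an unknown extent.

For an interpretable comparison, supply both homes with water already containing 0.4 mg/mL proteinase K. Such tubes can sit at room temperature for two weeks before use, and limited evidence indicates that they hold viral RNA steady for three days afterwards. On arrival, incubate them closed at 37°C and then 75°C, for 30 minutes each, keeping infectious-sample precautions until that heating is validated.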